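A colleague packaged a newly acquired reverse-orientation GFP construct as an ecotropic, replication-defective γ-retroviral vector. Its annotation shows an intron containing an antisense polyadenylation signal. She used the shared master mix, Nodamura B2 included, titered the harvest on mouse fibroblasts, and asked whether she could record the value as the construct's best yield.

Titers like hers arise when a mix meant for older constructs is carried over to one that already prevents double-stranded RNA. Her intron's signal cuts the opposing transcript short, leaving B2 without a benefit to offset its apparent cost. She has probably underestimated the attainable yield and should omit B2 from now on. Support for this effect is still slim, so she should gauge it with at least three preparation pairs, B2 against empty plasmid. Continued low titer would suggest competing splice sites or, had she used VSV-G, spliced progeny re-entering the producers.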